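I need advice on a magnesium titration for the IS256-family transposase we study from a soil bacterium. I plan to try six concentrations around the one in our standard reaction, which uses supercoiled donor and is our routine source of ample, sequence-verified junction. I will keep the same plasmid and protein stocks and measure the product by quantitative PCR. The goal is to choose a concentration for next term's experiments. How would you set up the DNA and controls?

Keep your supercoiled donor. Cutting first matters for ISCth4, whose end joining is detectable in vitro on linear donor but not on the supercoiled plasmid. Your enzyme already supplies plenty of verified junction from uncut DNA, so there is no missing signal to rescue.

Put equal amounts from one plasmid preparation into every tube, and replicate each magnesium concentration. Include your standard condition and inactive-enzyme controls, and clean up all samples alike before PCR. Run the titration on the uncut plasmid and choose the concentration that reproducibly gives the most junction.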